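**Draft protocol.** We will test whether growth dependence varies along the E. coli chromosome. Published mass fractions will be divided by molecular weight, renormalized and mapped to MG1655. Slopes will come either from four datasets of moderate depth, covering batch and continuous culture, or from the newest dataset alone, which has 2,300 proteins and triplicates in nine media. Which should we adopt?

**Comments.** Large proteins won't be overcounted, since you already correct for molecular weight.

The second option, though, puts all its replication inside one setting. Such repeats miss variation between settings and inspire too much confidence. Simulators meet this when many runs of one protein favour a force field that other proteins may not.

Your triplicates are those runs, and the newest study is that protein. Slopes frequently reverse between studies, probably reflecting both error and regulation, so you could report a flat or backward chromosomal trend. Take the first option, adding the newest data to it.

1. Include every wild-type, steady-state dataset spanning at least twofold in growth rate.
2. Fit log copy fraction against growth rate within each, using at least three conditions.
3. For genes found in most datasets, average the slopes with weights of 1/SE².
4. Recompute the positional correlation from about 100 random subsets of conditions at each of several sizes. Flag it as probably too weak if it reaches no plateau.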